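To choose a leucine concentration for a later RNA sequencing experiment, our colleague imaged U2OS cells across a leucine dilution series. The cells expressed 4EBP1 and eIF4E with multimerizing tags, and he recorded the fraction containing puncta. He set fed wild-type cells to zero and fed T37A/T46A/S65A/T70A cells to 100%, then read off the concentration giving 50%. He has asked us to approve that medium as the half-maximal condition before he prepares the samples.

The medium should wait until the top of his scale has been checked. In this kind of reporter, the four-site mutant still gains puncta when mTORC1 is inhibited, probably because other sites remain regulated. Its fed value therefore falls below the true maximum. Dividing by that narrow range inflates every response, so he would choose too much leucine and sequence cells under milder restriction than intended.

He should recalibrate as follows.

1. Replace the upper reference with 4EBP1 in which every serine and threonine is alanine. This is the change that matters most. Alanine replacement of the RAIP motif at residues 13–16 is another option, though less thoroughly examined.
2. Include Y54A/L59A to reveal clustering without binding. Also include a version that retains the four major sites and loses only the other serines and threonines. It should behave like wild type if heavy mutation does not itself force clustering.
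3. Expose these constructs, wild type and his original mutant to vehicle or 50 nM Torin1 for about 12 hours, confirming dose and timing with wild type.
4. Vary expression with an inducible promoter and compare equally bright cells. Count the percentage above ten puncta, adjusted for background, in about 50 cells from each of three replicates. Inhibited wild type should reach roughly 70–90%. Accept the new reference only if it is equally high under both treatments.
5. Repeat the leucine series and calculate response as 100 × (sample − fed wild type) / (new reference − fed wild type). Find the 50% point again.
6. Blot endogenous phospho-S6K and phospho-4EBP1 around that concentration, since a half-maximal puncta score need not mean half-maximal kinase inhibition.

The additional phosphorylation is inferred from mutants, and laboratories do not all agree on the residual response. Step 3 will tell him how far off his own scale was.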